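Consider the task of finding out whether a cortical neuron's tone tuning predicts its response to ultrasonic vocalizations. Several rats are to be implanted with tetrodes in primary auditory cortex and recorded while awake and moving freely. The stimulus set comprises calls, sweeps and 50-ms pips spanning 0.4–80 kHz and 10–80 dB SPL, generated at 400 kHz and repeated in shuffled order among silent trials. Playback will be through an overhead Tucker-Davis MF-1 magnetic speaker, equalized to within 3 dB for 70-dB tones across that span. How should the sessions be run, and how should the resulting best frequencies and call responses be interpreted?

I first ask what the calibration leaves out. It fixes the level of 70-dB tones, but says nothing about distortion at 80 dB. Could stray frequencies fake ultrasonic responses? Harmonics go upward, so they won't make a call excite a low-frequency neuron, and difference tones should be weak for calls that are mostly single whistles. Products roughly 40 dB down would matter only for the loudest stimuli and would vanish as level falls. My exception is the bottom edge, where a small speaker works hard and rats hear poorly, so harmonics of a loud 400-Hz pip could be more audible than the pip. That affects a corner of the map, far from the calls.

Then I compare the microphone with a moving ear. At 50 kHz the wavelength is about 7 mm, so beaming and head angle could shift levels by roughly 10 dB or more. Shuffling won't remove that frequency-dependent loss, but calls and pips of the same frequency share it, so it largely cancels in predicting one from the other. It can still raise ultrasonic thresholds and nudge the best frequencies of broadly tuned cells downward.

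I would go ahead, using a small, non-reflective arena beneath the speaker, ramped pips, tracked head position and all stimuli interleaved while the same units are held. Beforehand I'd record levels at several head-height positions and inspect the spectra of the loudest stimuli. I'd measure responses against silent trials, take best frequencies from low to moderate levels, and flag responses confined to loud sub-kilohertz pips. Those best frequencies and the call responses can then be read as real auditory responses. I'd predict each call response from the whole frequency-level response area and test on held-out trials. A low-frequency neuron that responds to calls may simply have a high-frequency flank, while reliable departures from the prediction suggest sensitivity to modulation or temporal context.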